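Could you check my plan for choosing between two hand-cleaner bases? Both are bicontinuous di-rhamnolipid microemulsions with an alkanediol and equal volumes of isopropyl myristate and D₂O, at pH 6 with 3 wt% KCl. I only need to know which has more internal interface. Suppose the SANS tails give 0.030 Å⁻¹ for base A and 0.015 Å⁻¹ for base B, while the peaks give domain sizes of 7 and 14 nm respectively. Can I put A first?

The tail's intensity comes from the oil–water boundary, while the peak's position comes from the domain spacing. With di-rhamnolipid, Porod areas run roughly 10–50% above what the spacing implies, which matters when you need an absolute area or want to interpret a small difference.

You only need an order, and your twofold gap far exceeds that discrepancy. The peak agrees, too: at equal oil fraction, area scales inversely with domain size, so domains half as large imply about twice the interface. Go ahead and rank A above B.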